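A single helix can hide a binding activity of beta-spectrin. In yeast assays of protein pairing, a fragment lacking the first domain barely binds its partner. Take away the opening helix of the next domain too, and binding becomes strong, probably because the site is uncovered.

Immunologists meet something similar. In certain virus-infected mice, removing either of the two main T cell classes lowers survival, yet removing both can leave it near normal. The reason is unknown. These cases share a pattern, in which the cost of a small removal is no guide to the cost of a larger one.

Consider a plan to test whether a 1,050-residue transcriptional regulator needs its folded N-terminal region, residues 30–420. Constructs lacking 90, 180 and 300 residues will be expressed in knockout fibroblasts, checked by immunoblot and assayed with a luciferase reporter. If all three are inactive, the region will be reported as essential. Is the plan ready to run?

Every removal here is partial, and what stays behind may do harm of its own. Residues 301–420 survive in all three constructs, as the helix survives in the weak spectrin fragment. In the mouse's terms, only single depletions are planned. Three failures could therefore be one artifact repeated, making a dispensable region look essential. The spectrin remedy needs adapting, though, since here the informative cut lies at the end of the fold.

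The plan needs more constructs. Function can return as a truncation lengthens, even when the inactive versions accumulate normally, so the remainder must be tested alone. Add deletions ending near 420, 435 and 450, and express the N-terminal region separately. Plot activity as a percentage of wild type against endpoint, with an empty-vector baseline low enough to reveal weak function. If a complete deletion works in independent isolates, report the region as dispensable in this assay, stating any reduction.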